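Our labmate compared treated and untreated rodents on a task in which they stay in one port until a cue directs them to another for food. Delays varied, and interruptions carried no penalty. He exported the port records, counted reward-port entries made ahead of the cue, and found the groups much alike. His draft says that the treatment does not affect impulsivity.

An early entry arises only when an animal withdraws and keeps going. Several times more often, it withdraws and promptly returns, and the draft ignores those events. A treatment effect could be hiding among them. He should recover pre-cue withdrawals with quick returns and no reward-port visit, filtering out flicker blind to group. He should then analyze their number per trial as a main outcome beside early entries, treating long holds separately because differences may emerge there. Until then, his conclusion covers completed responses only.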